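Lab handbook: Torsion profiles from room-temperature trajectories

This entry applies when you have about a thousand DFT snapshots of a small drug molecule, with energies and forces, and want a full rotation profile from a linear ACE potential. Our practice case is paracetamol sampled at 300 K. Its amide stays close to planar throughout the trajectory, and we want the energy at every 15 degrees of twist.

1. Calculate each element's isolated-atom energy, E0(Z), in its ground spin state. Match the training settings so that the energies are comparable.
2. Fix the one-body terms to E0(Z). This step matters most. The customary mean subtraction makes separated atoms as stable as paracetamol, and can replace an unsampled barrier with a dip even though no bond breaks.
3. Fit forces alongside E_total − Σ N_Z E0(Z), where N_Z counts atoms of element Z. Expect several negative eV per atom. Disable centering and intercepts, which would undo step 2. If the software subtracts E0 itself, supply raw energies.
4. Apply an inner cutoff to the many-body basis to suppress short-range oscillations, and include a low-degree pair basis for repulsion.
5. Tune a smoothness penalty against validation errors and a few DFT scans reaching beyond the sampled angles, because held-out snapshots cannot reveal distant dips. Keep the atomic references even if centering scores slightly better.
6. Verify a fresh torsion scan with DFT. Support for this practice is limited, and barrier heights can still be off.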